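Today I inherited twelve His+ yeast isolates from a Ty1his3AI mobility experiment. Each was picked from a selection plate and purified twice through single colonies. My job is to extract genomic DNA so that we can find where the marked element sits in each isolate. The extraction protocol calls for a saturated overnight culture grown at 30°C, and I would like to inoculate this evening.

Saturation and regrowth would matter if I were measuring how often Ty1 moves. In a mixed population, the His+ fraction drops as cells regrow, and stationary harvests can lower apparent rates about sixfold. That work needs mid-exponential cultures, matched doublings and immediate plating.

These isolates, however, are purified clones. Each culture starts entirely from cells carrying the same heritable insertion, and I am asking only where it lies. There is no frequency to distort. I will grow the overnights to saturation and extract the DNA as written.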